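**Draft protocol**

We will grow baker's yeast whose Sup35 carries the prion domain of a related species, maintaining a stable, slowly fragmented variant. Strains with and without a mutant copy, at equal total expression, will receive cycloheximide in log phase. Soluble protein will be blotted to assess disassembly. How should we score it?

**Comments**

You are sampling a pool that fills and empties simultaneously, so a steady level can hide altered traffic. Macrophage counts in inflamed mice can look normal despite defective migration, possibly because arrival and departure slow together. Your aggregates may reclaim whatever the mutant frees, making it seem inactive.

With ordinary weak [PSI+], continued capture lowers soluble protein after translation stops, and enhanced disassembly may only abolish that drop. I suspect the same here, but your hybrid needs its own baseline.

1. Measure after/before soluble ratios over about 100 minutes in five cultures per strain.
2. Require a higher ratio with the mutant than without it, whether or not it passes 1.
3. Require that inhibiting Hsp104 with 3 mM guanidine hydrochloride reinstates the drop.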